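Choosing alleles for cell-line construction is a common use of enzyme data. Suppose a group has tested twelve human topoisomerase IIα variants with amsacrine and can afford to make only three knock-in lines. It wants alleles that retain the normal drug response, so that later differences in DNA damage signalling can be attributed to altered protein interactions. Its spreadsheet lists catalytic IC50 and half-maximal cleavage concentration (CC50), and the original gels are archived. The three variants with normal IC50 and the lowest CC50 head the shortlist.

A shortlist drawn straight from this spreadsheet could include resistant enzymes, whose weak damage signals would later be blamed on protein interactions. A variant that traps hardly any cleavage complexes can retain its IC50 and have the lowest CC50 of all, since CC50 refers only to its own maximum.

Before ordering any lines, retrieve the gels. Use saturating titrations with matched enzyme and DNA and comparable drug-free activity. Express linear product as a percentage of input, and fit

cleavage = baseline + A × c^h / (CC50^h + c^h),

where c is amsacrine concentration, h is the Hill slope and baseline is each enzyme's drug-free cleavage. A is the net plateau.

Add A(variant)/A(wild type), with replicate uncertainty, to the spreadsheet. Choose alleles with a ratio near one and preserved potency. Exclude collapsed or partial responses, and mark variants without recoverable plateaus as undetermined.

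There is no validated cutoff, and the frequency of this behaviour among human variants is unknown. Confirm normal complex trapping in the finished lines, allowing for the contribution of topoisomerase IIβ.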